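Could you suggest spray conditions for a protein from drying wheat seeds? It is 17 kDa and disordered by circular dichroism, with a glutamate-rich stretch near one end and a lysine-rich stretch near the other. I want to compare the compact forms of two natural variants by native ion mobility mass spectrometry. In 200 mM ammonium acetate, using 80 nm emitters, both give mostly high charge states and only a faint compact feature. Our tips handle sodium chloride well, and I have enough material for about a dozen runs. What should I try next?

Move both variants into about 20 mM ammonium acetate, and leave the sodium chloride out. The glutamate and lysine stretches can pull the chain together, but your present buffer screens that attraction. The opened chain takes up more charge and stays extended as an ion. Although salt can make folded proteins look smaller, here the expansion in solution should outweigh anything sodium adducts do.

First, plot the charges along both variants to confirm that each keeps the opposing stretches. If like-charge repulsion dominates, or either binds metal specifically, the response could reverse.

Next, rank your solutions by I = ½Σcᵢzᵢ², where c is each ion's concentration and z its charge. Volatile ions count, so you are now at 200 mM. Spend your twelve runs on both variants at 20 and 200 mM, in triplicate. Keep to ammonium acetate, because buffer identity has its own effect. Tris or phosphate would need a separate comparison.

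Use the same emitter size and gentle source settings throughout, and collect mobility for all charge states. Scale each collision cross section (CCS) distribution to unit area, weight it by its state's fraction of total intensity, and add them together. Compare mean CCS and compact fraction across replicates. Following just one peak would conceal protein moving to other charge states. For a closer look at the variants, select a strong, low-charge ion that measures as compact in both.

Finally, check where the shift arises. Within a charge state, any sodium-adducted peaks should have nearly the same CCS as the bare ion. A folded protein of similar mass should not expand in the stronger buffer. If you make more material, slower NMR diffusion at high salt would support expansion, and coarse-grained simulations can test the direction without using any sample.

This behaviour has been examined in very few settings, so those checks matter. Interpret your distributions as relative populations of trapped ions, rather than exact shapes in the seed.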